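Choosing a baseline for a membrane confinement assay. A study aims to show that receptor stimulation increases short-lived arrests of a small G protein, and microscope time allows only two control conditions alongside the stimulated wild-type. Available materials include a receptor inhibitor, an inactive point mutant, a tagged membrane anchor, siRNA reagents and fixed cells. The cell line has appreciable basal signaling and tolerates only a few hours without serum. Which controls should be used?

I would use wild-type cells given ligand plus the receptor inhibitor, and the tagged membrane anchor in stimulated cells.

The inhibitor provides the baseline. With appreciable basal signaling, untreated cells are already partly on, and this line cannot be starved long enough to quiet them reliably. Acute inhibition keeps the same protein and ligand while testing whether the arrests need receptor activity. The anchor tests specificity, showing how often a bystander appears to stop in the same stimulated membrane, whether through crowding, endocytosis or chance. Ideally it should carry the G protein's own lipid modification and the same tag and dye.

Give every condition about two hours in 0.5% serum. Add inhibitor for the last 30 to 60 minutes and keep it present during imaging, with matched DMSO at 0.1% or less in the others. Choose the lowest dose that takes receptor phosphorylation, or a proximal readout, to basal or below on a blot, which costs no microscope time. If possible, record a short movie before adding ligand to each dish. That directly shows the increase on stimulation, and whether the anchor responds too, without extra samples.

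The inactive mutant is a risky baseline. Arrests can reflect binding to any slow partner, so a dominant negative that holds on to its exchange factor may stop even more than active protein after stimulation. This may not hold in every system, so if you use the mutant later, first check it against inhibited wild-type, before and after ligand.

The other options suit different claims. Receptor siRNA should replace the inhibitor if the drug is poorly selective, at the cost of two or three days for cells to adapt and uneven knockdown. Fixed cells measure localization precision and what true immobility looks like, so they are a calibration rather than a biological baseline.

Run all three conditions on each of at least three days, aiming for 10 to 15 cells each in the same window after ligand. Fix the arrest definition beforehand, and report arrests per second of tracked time along with their duration, so that differences in track length don't masquerade as an effect.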